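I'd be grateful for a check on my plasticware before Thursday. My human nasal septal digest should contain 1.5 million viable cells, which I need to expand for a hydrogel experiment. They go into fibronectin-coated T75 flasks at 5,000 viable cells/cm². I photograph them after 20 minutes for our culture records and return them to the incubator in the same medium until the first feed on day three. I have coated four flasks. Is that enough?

Yes, four is right. Early attachment matters when you wash at 20 minutes and keep only the bound cells. People who do that with septum may expect 1–10% and find themselves with about half the digest, which they then mistake for purified progenitors. You remove nothing at that point, so yours is an unsorted culture and the usual calculation from total input applies.

1. Count viable cells on Thursday and divide by your seeding density. For 1.5 million cells, that gives 300 cm².
2. Divide by 75 cm² per flask, which gives four flasks with 375,000 cells each. Adjust the number if the actual count differs.
3. Take your photographs gently and leave the slower cells to settle.
4. Feed on day three, and passage as you normally would.

Attachment is not consistent from one lab to another, so check coverage and floating cells before that first feed. You need no attachment multiplier or additional fractions, and unsorted septal cells are a sensible starting material for cartilage work in a hydrogel.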